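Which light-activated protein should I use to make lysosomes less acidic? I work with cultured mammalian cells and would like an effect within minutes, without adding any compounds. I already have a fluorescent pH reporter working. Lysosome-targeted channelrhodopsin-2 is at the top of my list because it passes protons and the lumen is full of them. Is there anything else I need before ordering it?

Choosing ChR2 on that reasoning could send pH in the wrong direction. While V-ATPase is active, lysosomal ChR2 acidifies the lumen, and it raises pH only when that pump is blocked. Order lysosome-targeted NpHR3.0, a chloride pump, instead. Stimulate it at 594 nm and image lysosomal pHluorin with dim 488 nm light. Background-subtracted fluorescence divided by baseline should increase over one to three minutes, while equally illuminated cells lacking the opsin stay flat. This behaviour is known only from HEK293T cells, so verify the direction in your own line.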